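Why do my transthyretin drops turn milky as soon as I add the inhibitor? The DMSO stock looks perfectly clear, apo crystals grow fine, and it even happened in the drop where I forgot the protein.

The inhibitor is almost certainly precipitating as the DMSO is diluted into water. Your protein-free drop shows that the cloudiness doesn't need transthyretin, and a clear stock only proves solubility in DMSO. To confirm, add the same amount of plain DMSO to a protein-free drop. If that also clouds, the solvent is throwing out a reservoir component, usually salt, and you need less DMSO.

Otherwise, try these in order:

- Form the complex while dilute. Mix 10 to 20 µM tetramer with about three inhibitor molecules per tetramer, which covers both thyroxine sites, at 1 to 2% DMSO. Incubate for a few hours or overnight, spin, and concentrate to your usual level.
- Soak your apo crystals, which often works well for transthyretin. Start around 0.1 to 0.5 mM inhibitor in mother liquor with up to 5% DMSO, and harvest after one day and several days.
- Change the stock solvent, since a surfactant may keep the inhibitor dissolved after dilution. Dissolve powder at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and add 0.2 µL per 2 µL drop. This may not suit your condition, so include protein-free and inhibitor-free drops.
- For a very insoluble compound, incubate the protein overnight with a little powder, then spin off the excess.

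Spin for ten minutes at top speed just before setting drops, and include inhibitor in the cryoprotectant. Keep the milky trays too, since enough compound may have bound to give complex crystals. When you get data, compare against an apo map, because the sites usually lie on a crystallographic twofold axis, where noise can resemble ligand.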